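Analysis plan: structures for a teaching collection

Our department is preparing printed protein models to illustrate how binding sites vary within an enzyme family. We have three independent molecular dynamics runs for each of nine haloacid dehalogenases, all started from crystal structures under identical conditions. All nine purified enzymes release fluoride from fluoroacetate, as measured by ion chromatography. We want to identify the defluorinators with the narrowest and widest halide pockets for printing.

Pocket compactness misleads when it is used to predict whether an untested homolog defluorinates. That ability depends partly on residues outside the active site, and a classifier trained on complete sequences is the better guide. Here, activity has been measured for all nine enzymes, and geometry is itself the quantity wanted. We will therefore rank them directly by simulated distances.

1. We will superimpose the structures to identify equivalent halide-binding residues.
2. We will discard the equilibration period of each run and check that the remaining distances show no sustained drift.
3. For every frame, we will average the pairwise Cα distances between those residues, and then calculate one mean per run.
4. We will report each enzyme's mean and standard deviation across its three runs, since successive frames are not independent.
5. We will select the smallest and largest means, treating differences comparable to the variation between runs as ties.

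For each selected enzyme, we will export a frame close to its mean pocket width. Both models will be printed at the same scale and labeled with their distances.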